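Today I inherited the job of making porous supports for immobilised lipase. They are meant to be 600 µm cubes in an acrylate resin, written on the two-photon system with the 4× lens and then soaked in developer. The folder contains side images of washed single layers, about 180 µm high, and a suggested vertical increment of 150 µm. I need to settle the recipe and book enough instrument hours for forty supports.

Nothing here tells me whether a stack survives soaking. Overlapping layers can still shrink or come apart, so I may need something like 30 µm, though that is only a guess for this resin. I'll write full-height blocks at increments from 10 to 100 µm in tens, develop them normally and measure their profiles. The biggest increment that dependably keeps them whole and near 600 µm becomes my recipe. I won't count on more power or a slower beam to save wider ones. I'll then raise the speed, verify a real support and book the hours.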